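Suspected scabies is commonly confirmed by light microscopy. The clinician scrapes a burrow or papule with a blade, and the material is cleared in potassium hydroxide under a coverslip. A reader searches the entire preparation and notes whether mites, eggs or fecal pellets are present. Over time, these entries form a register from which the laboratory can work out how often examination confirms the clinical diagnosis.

Such a register needs two more columns, because scraping cuts mites and hatching breaks eggs. Define mite fragments as pieces bearing mouthparts, body pieces lacking them, or detached legs. Define eggshell fragments as split shells, boat-shaped halves, slivers or scraps. Teach both from reference images, and record each separately. Otherwise, even a thorough reader may pass over them as debris. Up to roughly a third of positives may be lost, although the evidence for that size is limited. Measure your own loss by calculating positivity with and without the added columns.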